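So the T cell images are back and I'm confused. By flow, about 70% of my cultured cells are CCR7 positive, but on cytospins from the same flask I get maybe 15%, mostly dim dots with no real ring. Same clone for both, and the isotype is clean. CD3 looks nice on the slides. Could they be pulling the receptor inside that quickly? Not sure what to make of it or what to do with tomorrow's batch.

My best bet is that the slide preparation is losing the signal, and I'd trust the flow result for now. CCR7 can internalize within minutes, particularly with CCL19, but that's less likely without added ligand. CD3 is abundant and easy to stain, so it can look good when CCR7 fails.

I'd consider these causes, in order:

1. Fixation or drying is damaging the epitope. If you stain live for flow but fix the slides first, the same clone may barely bind. Staining before fixation solves that.
2. The microscope is missing dim cells. CCR7 is fairly sparse, and flow dyes such as PE bleach quickly. Use an Alexa Fluor 647 secondary and a 60x oil objective, leaving out CD3 if the secondary would recognize it.
3. You're seeing internal receptor. Permeabilization can reveal a normal vesicular pool while weakening the surface stain, and warm handling can allow uptake. Omit detergent and keep cells cold after staining.

Tomorrow, stain about a million live cells exactly as you do for flow, with a fixable viability dye and a parallel isotype tube. Wash cold, add the secondary for 30 minutes on ice, wash again, and fix in 2% PFA for 15 minutes. Run some on the cytometer, settle some on a poly-L-lysine coverslip without drying, and cytospin the rest. Prepare one slide the old way alongside.

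If both prestained preparations show surface signal, the problem was staining after fixation or drying. If only the settled cells do, drop the cytospin. If that same tube reads 70% by flow but both look blank, it's imaging sensitivity, so try tyramide amplification or rely on flow for the percentage.

If dots persist, take a confocal stack with a membrane marker to see whether they're really inside, as surface CCR7 can be patchy. Also check whether your flow stain is done at 37°C. If so, add a tube stained on ice, because flow counts internalized antibody too.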